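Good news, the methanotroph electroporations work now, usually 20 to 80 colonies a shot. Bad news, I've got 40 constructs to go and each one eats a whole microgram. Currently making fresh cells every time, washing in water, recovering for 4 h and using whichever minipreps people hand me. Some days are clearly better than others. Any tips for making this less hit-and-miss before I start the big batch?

I'd standardise the DNA first, then switch to one big batch of frozen cells. Twenty colonies is plenty per construct, so consistency is all you need.

Mixed minipreps are my first suspect. Many methanotrophs restrict incoming DNA, so the E. coli strain it came from can matter enormously. Ask which host each prep came from. If yours is Methylotuvimicrobium alcaliphilum, use a Dam⁺ Dcm⁺ host such as TOP10 or DH10B, since DNA lacking Dcm methylation can give no colonies, possibly because it gets cut. Other species can differ, so compare one plasmid from Dam⁺ Dcm⁺, Dam-only and dam/dcm-negative strains, then prepare all 40 from the winner with one kit. Elute in water, quantify by fluorescence and desalt anything that arcs.

Next is the state of the cells. Harvest at a fixed mid-exponential OD, with the same inoculum and gassing schedule, since methane or oxygen can run short early. Keep your water washes cold, finish in 10% glycerol and freeze 50 µl aliquots at a fixed density at minus 80 °C. Test a thawed one before committing, because some strains freeze poorly. If yours does, make fresh cells for eight to ten constructs at a time.

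Recovery may also be short, as 4 h is often barely one doubling. Try overnight in prewarmed medium with methane, then spin down and plate everything. Some extra colonies will be siblings, which is fine here.

One pilot will sort most of this out. Using one cell batch, compare the DNA sources in duplicate, fresh and frozen, and split each recovery between 4 h and overnight. Add 250 ng shots of each DNA to see whether you can drop the microgram. Then include a reference plasmid from the same host and a no-DNA control in every session, and log the time constants. If the reference drops too, suspect cells or plates, and if only one construct drops, suspect its prep or insert.

For stubborn constructs carrying an oriT, fall back on conjugation from E. coli S17-1. If you're stuck at a microgram, pooling two minipreps per construct should cover a few attempts, so it needn't hold up the batch.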